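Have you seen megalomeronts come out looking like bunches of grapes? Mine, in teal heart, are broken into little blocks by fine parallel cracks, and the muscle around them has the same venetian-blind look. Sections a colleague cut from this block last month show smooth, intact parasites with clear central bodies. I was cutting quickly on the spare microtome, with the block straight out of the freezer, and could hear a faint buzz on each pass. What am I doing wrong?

That sounds like microtome chatter, given the buzz, parallel cracks in the muscle and your colleague's intact sections. Fast cutting of a very cold block is the likeliest cause, followed by something loose.

1. Let the block warm, face it gently, then soak it on wet ice for 10 to 15 minutes.
2. Cut slowly and evenly at 4 µm with a fresh blade.
3. If it still buzzes, tighten the cassette clamp, blade and holder, and check the clearance angle, usually about 5 degrees.
4. If that fails, try your colleague's microtome. Clean sections there mean the spare needs attention.

Discard the first few sections, and check one unstained before cutting more, as megalomeronts are easily used up. Don't score those little blocks as cytomeres.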